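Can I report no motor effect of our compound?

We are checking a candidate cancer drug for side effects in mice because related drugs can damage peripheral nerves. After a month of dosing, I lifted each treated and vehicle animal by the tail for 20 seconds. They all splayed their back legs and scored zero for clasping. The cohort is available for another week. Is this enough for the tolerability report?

So far you can report only "no clasping within 20 seconds". A mouse with slight nerve damage may splay normally for a minute or two before its legs drift together, whereas most healthy mice stay spread for six minutes.

Get ethical approval for one uninterrupted six-minute suspension per animal. Film the belly side, use a fixed support, and stop for distress. With treatment concealed, measure the angle between the hindlimbs at 1–2 and 4–5 minutes. One sensible but unvalidated rule is to draw lines from tail base to heels every ten seconds, omit twisting or climbing frames, and average each window per mouse. Your main comparison is the late angle in treated versus vehicle mice.

This timing comes from a single inherited neuropathy model, so plot every minute to see whether it suits drug exposure, and check that vehicle mice mostly stay spread. Add rotarod and nerve conduction testing, since narrowing has other causes and a normal posture cannot rule out nerve injury.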